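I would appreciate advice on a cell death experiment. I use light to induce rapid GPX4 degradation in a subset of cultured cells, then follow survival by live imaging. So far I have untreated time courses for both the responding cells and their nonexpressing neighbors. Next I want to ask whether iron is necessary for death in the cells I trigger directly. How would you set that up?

Choose the membrane-permeable chelator 2,2′-bipyridyl at 100 µM, present before illumination and throughout imaging. Record which cells express the construct first, and compare their survival with that of vehicle-treated counterparts. Check drug tolerance without light.

Deferoxamine alone can give a false negative. It stays largely outside cells, so it can halt spread while directly triggered cells keep dying, and extending preincubation by hours is unlikely to help.

This pattern rests on little data, and reports disagree. Test it yourself with parallel 100 µM deferoxamine wells, scoring each population separately.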